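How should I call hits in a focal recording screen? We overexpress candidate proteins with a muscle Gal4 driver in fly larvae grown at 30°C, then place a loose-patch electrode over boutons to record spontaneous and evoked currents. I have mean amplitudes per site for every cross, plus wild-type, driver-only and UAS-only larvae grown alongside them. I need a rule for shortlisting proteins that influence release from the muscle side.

Most people would start by keeping lines that differ from both parental controls. That can discard your best candidates. Warm-reared larvae with only a muscle driver may already offset smaller quanta by releasing roughly half again as many. A protein that blocks this response brings release back to driverless levels, whichever electrode you use.

Estimate quantal content at each site by dividing mean evoked by mean spontaneous amplitude. Check heterozygous driver against wild type first, because that rough figure comes from limited intracellular data and yours may differ. Shortlist against the driver alone, reserving UAS-only versus wild type for leak and insertion effects.

With size and content expressed as ratios m and q to the driver, smaller quanta are fully compensated when mq ≈ 1. Lower q with unchanged m may mean lost compensation or reduced basal release.

Then rescreen at 25°C with expression confirmed, since heat can make compensation fail when receptors are impaired. Call a defect homeostatic only if a similar receptor impairment is compensated under those conditions.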